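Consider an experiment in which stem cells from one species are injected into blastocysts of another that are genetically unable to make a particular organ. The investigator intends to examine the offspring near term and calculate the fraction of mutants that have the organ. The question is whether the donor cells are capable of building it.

A rescue is counted only if the embryo both makes the organ and lives until collection. At donor contribution c and collection time t, therefore,

observed rescues = N(c) × R(c) × S(c, t),

where N is the starting number of mutants, R is the probability of organ formation, and S is the probability that such an embryo is still alive. If R is appreciable only where S has fallen to zero, the count is zero however capable the cells are.

Rat cells in Osr1-null mice present this risk. Kidneys require upwards of roughly 30–40% rat cells in the tail, while high contributors do not survive past E14.5. My own view is that heart defects kill them.

To learn R, we must choose t before those losses and measure c. For these kidneys, that means collecting at E13.5, measuring tail chimerism by flow cytometry, and plotting kidney number against it by genotype. Five to seven days of culture then allows early differentiation without a living host.

Both curves may differ in another system. Our investigator should compare viability, genotype, chimerism and organ formation in a few early litters and one or two later ones, keeping the late endpoint only if rescued mutants reach it.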